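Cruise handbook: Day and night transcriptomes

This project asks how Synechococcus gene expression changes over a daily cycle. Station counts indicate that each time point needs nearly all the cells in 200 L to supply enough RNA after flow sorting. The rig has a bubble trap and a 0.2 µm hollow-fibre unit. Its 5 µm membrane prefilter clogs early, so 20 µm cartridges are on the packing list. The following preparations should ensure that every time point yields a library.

1. Try 35 µm pleated polypropylene in place of the listed cartridges. Fibres catch cells far below their rating, so a 20 µm cartridge, pleated or otherwise, can leave you short of RNA by a third or more.
2. Before ordering, run diluted culture through the whole rig at working flow, replicating both cartridge and membrane. Few products have been checked, so yours needs its own test.
3. Count by flow cytometry and divide total cells recovered by total cells supplied. Each total is concentration times volume, which allows for the concentration step.
4. Divide cartridge recovery by membrane recovery to cancel concentrator losses. Move coarser if the ratio is clearly below one.
5. Confirm with 200 L of seawater, since debris may alter retention.
6. Flash-freeze concentrates within about 20 minutes of starting, to limit expression changes. Later, sort rapidly into tubes on dry ice to remove the extra plankton admitted.
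7. Include an unprocessed control. Handling can lower photosynthesis and nitrogen transcripts and raise chaperone transcripts, which could confuse the daily pattern.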